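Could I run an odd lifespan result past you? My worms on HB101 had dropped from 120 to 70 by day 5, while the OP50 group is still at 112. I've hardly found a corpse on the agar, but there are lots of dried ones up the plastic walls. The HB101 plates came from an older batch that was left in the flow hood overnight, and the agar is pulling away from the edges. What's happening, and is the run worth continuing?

Your HB101 plates have almost certainly dried out, and the worms are leaving the agar and desiccating on the walls. A night in the hood explains the shrinkage. I'd restart, because diet is now confounded with plate condition, and after losing 42% against 7%, your remaining HB101 worms may be a selected, stressed group.

Record the wall deaths and missing animals as censored when last seen alive. If you want pilot data, move both groups to fresh plates today, but keep this run out of your final comparison, since censoring won't remove the bias.

For the repeat, pour one batch at a consistent volume, about 10 mL per 6 cm plate. Let the plates dry with lids on for a day or two, seed both strains together as central lawns, and limit any open hood drying to about 20 to 30 minutes. Store them sealed at 4°C, discard any with shrinking edges, and incubate worms in a loosely closed box with a damp towel.

HB101 itself is an unlikely cause, as worms usually stay on it readily. You can check while synchronising the next cohort by putting 20 to 30 young adults on old and fresh HB101 plates and counting escapees after two days. If they leave fresh plates too, restreak the bacteria to exclude contamination and ring both groups' plates with palmitic acid.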